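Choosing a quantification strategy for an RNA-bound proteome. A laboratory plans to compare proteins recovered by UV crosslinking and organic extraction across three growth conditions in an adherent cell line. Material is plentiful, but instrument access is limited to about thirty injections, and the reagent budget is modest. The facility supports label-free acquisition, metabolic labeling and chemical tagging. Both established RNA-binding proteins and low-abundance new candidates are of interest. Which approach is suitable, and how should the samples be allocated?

Triple SILAC suits this best, because mixing conditions before extraction cancels much of the preparation variability. Label for at least six doublings, confirm over 95% incorporation, and rotate labels across four biological replicates.

Allocate the injections as follows:

- Use twenty for the four RNA-bound mixtures, each split into five high-pH fractions to reach scarce candidates.
- Use four for matched inputs, to distinguish binding from abundance changes.
- Use three for UV versus no-UV replicates, pooling conditions, to define background. Mix these differently labeled cells equally before extraction, because crosslinked complexes carry along free protein that separate controls miss.
- Keep three for incorporation checks and reruns.

Compare proteins whose bound-to-free ratio, (UV − noUV)/(2 × noUV), exceeds 3, and confirm new candidates, especially scarce ones, by an RNase-dependent gel shift.

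TMTpro is the fallback if the cells tolerate dialyzed serum poorly. It gives fewer missing values, but compresses ratios. Label-free DIA is cheapest, with twelve interphases, twelve inputs and six no-UV controls, but leaves no room for fractionation. Both require separate extractions, so yield only UV-enriched candidates.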